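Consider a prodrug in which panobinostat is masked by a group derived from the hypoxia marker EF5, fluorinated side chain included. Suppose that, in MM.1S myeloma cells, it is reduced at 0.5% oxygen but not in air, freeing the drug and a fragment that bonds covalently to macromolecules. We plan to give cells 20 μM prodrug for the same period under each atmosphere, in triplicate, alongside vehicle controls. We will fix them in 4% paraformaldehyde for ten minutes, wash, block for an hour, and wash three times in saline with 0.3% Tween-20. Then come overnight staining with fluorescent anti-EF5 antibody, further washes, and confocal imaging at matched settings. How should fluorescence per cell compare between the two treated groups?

We expect much stronger fluorescence per cell at 0.5% oxygen, with the cells treated in air close to the vehicle background. Under hypoxia, reduction frees panobinostat and attaches the fluorinated fragment covalently to macromolecules. Fixation holds these in place, so the epitope remains for the antibody to find.

Intact prodrug carries the same side chain, so we might ask whether it could stain the aerated cells as well. For that to happen, it would have to stay in them throughout processing. It is a small molecule with no covalent anchor, and although brief fixation might trap a trace, the washes, an hour of blocking and three detergent rinses give it ample opportunity to leave before the antibody arrives. Any residue would also be present in both treated groups, and so would not create a difference between them.

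We can therefore read the extra signal in hypoxic cells as bound fragment, marking where the prodrug was reduced and the drug released.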